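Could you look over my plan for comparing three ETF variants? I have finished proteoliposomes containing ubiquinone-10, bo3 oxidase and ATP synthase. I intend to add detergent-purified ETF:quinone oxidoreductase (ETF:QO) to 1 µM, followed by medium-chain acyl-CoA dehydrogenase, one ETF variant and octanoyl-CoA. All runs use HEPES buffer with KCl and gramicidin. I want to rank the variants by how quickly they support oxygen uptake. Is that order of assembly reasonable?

Yes, go ahead. Adding ETF:QO to finished vesicles is a problem when you need ATP, because about 0.5 µM or more can compromise coupling. In that case you would incorporate it before removing detergent. Your gramicidin already collapses the proton gradient, and the electron transfer you are measuring works with direct addition. Let ETF:QO bind, add the soluble proteins, record a baseline and start with octanoyl-CoA. Keep the ETF:QO dose constant, subtract a blank lacking it, and compare initial slopes at an ETF concentration that limits the rate.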